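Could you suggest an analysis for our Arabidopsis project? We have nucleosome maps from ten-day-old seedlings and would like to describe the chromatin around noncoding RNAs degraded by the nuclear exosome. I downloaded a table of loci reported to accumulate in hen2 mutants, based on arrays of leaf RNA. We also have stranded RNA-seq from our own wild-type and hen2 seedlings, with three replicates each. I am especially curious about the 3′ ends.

Begin by finding out which of those loci respond to HEN2 loss in your seedlings. The table reflects another tissue and platform, and even a minority of ordinary stable RNAs could supply the most noticeable feature of a pooled profile.

1. Express RNA coverage per ten million mapped reads and take replicate means.
2. Along each locus, compute (hen2 + 1)/(wild type + 1) per nucleotide. Accept loci that stay at roughly two or above.
3. Inspect the remainder. Well-covered loci with no increase are doubtful members, and faint ones cannot be judged.
4. Average occupancy separately for the whole table, the accepted loci and the remainder, across 500 bp centred on each end, without rescaling. Add mRNAs and stable noncoding RNAs as references.
5. Base your description on the accepted loci, and repeat with thresholds of 1.5 and 2.5.

If a 3′ trough lies mainly in the remainder, leave it out of that description. If accepted loci retain it, examine adjacent genes and nuclease bias. The evidence for this problem is limited and comes from yeast, so let the split show whether it affects your plants.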